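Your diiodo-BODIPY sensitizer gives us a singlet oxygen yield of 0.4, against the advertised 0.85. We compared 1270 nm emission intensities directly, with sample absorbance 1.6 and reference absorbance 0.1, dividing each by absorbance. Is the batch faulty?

The measurement is the likelier cause. Emission scales with the fraction of light absorbed, 1 − 10^(−A), which is 0.975 for your sample and 0.206 for the reference. Dividing by absorbance therefore understates your yield about 3.4-fold. Correcting gives an impossible 1.35, so it needs remeasuring, as collection geometry or reference conditions may also differ.

- Match both absorbances near 0.1 at the excitation wavelength, which also limits aggregation.
- Use the same air-saturated solvent and the reference yield for that solvent, since the emission is strongly solvent dependent.
- Compare slopes of signal against absorbed fraction over several dilutions, checking that halving the power halves the signal.

If the yield stays low, send us the lot number and spectra. Blue-shifted absorption or unusually strong fluorescence would suggest deiodinated material.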